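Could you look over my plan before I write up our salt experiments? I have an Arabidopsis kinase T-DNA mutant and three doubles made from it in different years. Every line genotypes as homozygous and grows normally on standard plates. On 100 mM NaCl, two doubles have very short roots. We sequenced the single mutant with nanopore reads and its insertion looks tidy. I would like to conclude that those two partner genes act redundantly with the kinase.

Get long reads from all three doubles, using the seed batches you plated on salt. Your sequence describes only the material you sampled. A homozygous stock can contain plants with different rearrangements beside the insertion, all giving identical bands and normal growth on standard plates. Each cross may have captured a different version, though nobody can yet give you the odds.

Assemble the kinase locus line by line. Then plot depth, divided by the genome-wide median, for several hundred kilobases each way, because a duplication longer than your reads can leave tidy flanks. A plateau near 2 suggests a homozygous duplication, and one near 1.5 a heterozygous duplication. Locate its ends with split reads.

Meanwhile, trace each double's founding parent and put the kinase stock on salt, scoring roots individually for distinct classes. If a variant appears, screen the lines and stock by breakpoint PCR and see whether it segregates with short roots.

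Claim redundancy once doubles rebuilt with an independent kinase allele show the same defect.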